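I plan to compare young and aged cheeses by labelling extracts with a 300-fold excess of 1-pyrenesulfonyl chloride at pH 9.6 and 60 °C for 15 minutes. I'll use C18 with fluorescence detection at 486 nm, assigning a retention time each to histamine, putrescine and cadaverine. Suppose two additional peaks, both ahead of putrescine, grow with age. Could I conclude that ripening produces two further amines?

Most people would ask about incomplete labelling, but your reagent excess and reaction conditions should take care of that. My concern is that you are counting compounds after a chemical reaction and attributing that count to the material before it. A reaction can turn one substance into forms you never anticipated, making a sample look more diverse than it is.

Synthetic chemists meet unexpected forms too. Hot thiolate, meant to remove methyl groups from two sulfurs on linked rings, can instead expel a sulfur and close a new ring, giving something easily taken for the intended product.

In your assay the reaction is labelling, and the compound to watch is histamine, which carries an imidazole ring as well as an amino group. If it accumulates with age, all its derivatives will rise. You could announce two new amines while overlooking part of your histamine signal.

So that conclusion wouldn't follow. Whereas linear polyamines give one peak each, fully labelled histamine can give three, far apart, with the same doubly labelled mass. All show excimer emission, the paired-pyrene fluorescence you are detecting. Ring tautomerism may contribute, though it readily explains only two.

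Label histamine alone at several concentrations and search the entire gradient against a reagent blank. See whether its early peaks match your unknowns, confirming m/z near 640 if possible. Locate the last one, just after cadaverine, and separate that pair to a resolution of at least 1.5. Then report histamine from the sum of its confirmed areas in both standards and cheeses.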